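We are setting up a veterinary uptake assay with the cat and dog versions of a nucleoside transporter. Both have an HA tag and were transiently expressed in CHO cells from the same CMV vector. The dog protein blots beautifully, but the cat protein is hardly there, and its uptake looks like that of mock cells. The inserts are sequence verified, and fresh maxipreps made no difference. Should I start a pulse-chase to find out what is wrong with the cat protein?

A vector's effect on expression depends on the coding sequence inside it. Yours could be restricting the cat transporter while barely hindering the dog one, and another backbone could erase the difference. Fresh DNA preserves the same pairing, so it cannot expose this. Postpone the pulse-chase and do the following.

1. Line up your available vectors from promoter to start codon, and select one with a different 5′ untranslated region. Another CMV vector is fine. This is the key choice, since differently named plasmids can be identical in that stretch.

2. Subclone both transporters without altering their HA tags or Kozak sequences. You need the dog construct to distinguish selective rescue from a general boost.

3. Transfect the four constructs alongside one another, with at least two preparations apiece, and repeat on separate days.

4. Blot a dilution series so that heavy and faint bands can both be measured, and normalize HA to loading.

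5. Work out R = cat signal / dog signal within each vector. Compare R across the repeats, or fit log signal against protein, vector and their interaction, and test the interaction.

6. If R differs, report vector-dependent relative expression. If it comes close to one, the cat protein should not be labeled a poor expresser. If it stays low in both, measure mRNA and run your pulse-chase.

7. Compare uptake at matched measured protein levels, using separate backbones if necessary. Subtract mock-cell uptake and include a transport-dead mutant that expresses normally. The cat version may still transport less.

Support for this effect comes from limited, semiquantitative blotting. Interplay between the untranslated region and coding sequence is a plausible explanation but is unproven, so rescue is not guaranteed. Your four constructs will show whether the switch helps here.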